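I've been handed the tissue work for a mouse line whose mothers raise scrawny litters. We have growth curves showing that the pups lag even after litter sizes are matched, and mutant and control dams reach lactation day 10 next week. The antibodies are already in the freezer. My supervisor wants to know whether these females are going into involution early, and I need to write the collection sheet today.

I must put both thoracic #3 and inguinal #4 on the sheet as primary samples for every dam. Taking just #4 would be quicker, but its markers can look normal while #3 is regressing, and the pups depend on the combined supply.

I'll note deaths and suckled teats, photograph all five pairs, and then weigh the glands individually. Tiny ones stay in, and anything else odd gets collected with a matching control. Left sides go into fixative and right sides into nitrogen, minus the muscle on #3 and the node in #4. If a pair looks lopsided, I'll split both glands.

Each position gets alveolar and nuclear counts, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein. I'll call involution if alveoli and pSTAT5 are down while pSTAT3 and cell death are up, relative to the same position in controls. My n is the number of dams.

I shouldn't assume #3 will be worse, since the evidence is sparse. Comparing each dam's #3 minus #4 difference across genotypes will test that.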